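Forty seconds without crossing an infrared beam is a fair sign of sleep in a lean mouse. In obese mice, that rule can miss the extra sleep shown by brain recordings, possibly because wider bodies break beams with smaller movements.

Similarly, the AMOEBA molecular model scales down part of each hydroxyl group's charge description by a factor chosen for small alcohols. In glucose, this leaves hydrogen bonding too weak at every hydroxyl. Both rules assume that new subjects resemble the old.

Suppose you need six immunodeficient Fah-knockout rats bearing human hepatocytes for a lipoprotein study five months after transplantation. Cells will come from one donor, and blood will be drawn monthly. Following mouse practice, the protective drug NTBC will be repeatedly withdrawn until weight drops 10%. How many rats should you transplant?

Attrition here depends on an imported threshold, which invites mouse-like forecasts.

| Rule | Built for | Applied to | Underestimates |
|---|---|---|---|
| Inactivity cutoff | Lean mice | Obese mice | Extra sleep |
| Scaling factor | Alcohols | Glucose | Hydrogen bonding |
| Weight trigger | Mice | Rats | Urgency of rescue |

Expect to lose most recipients, probably because rats deteriorate faster than the rule allows.

Change the regimen before choosing the number. Weight tracks these rats' liver injury unreliably, so even reduced dosing needs fixed limits. Cycle 7 days at 0.2 mg/L and 4 days at 5 mg/L, beginning a week before transplantation. Nine-day injury phases kill around half. Then provisionally transplant nine or ten, allowing for occasional deaths and poor grafts, whose rates are only roughly known.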